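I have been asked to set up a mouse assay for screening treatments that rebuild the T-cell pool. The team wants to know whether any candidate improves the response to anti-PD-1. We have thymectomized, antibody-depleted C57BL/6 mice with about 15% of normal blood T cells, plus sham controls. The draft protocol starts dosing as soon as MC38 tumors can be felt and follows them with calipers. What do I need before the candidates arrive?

First I need a deficit to rescue. Even a depleted T-cell pool can handle just-palpable MC38 under anti-PD-1, so a useful candidate might have nothing to improve.

Could I simply start later? Perhaps, but laboratories disagree on whether larger MC38 tumors respond even in normal mice. I'll check ours by piloting anti-PD-1 against isotype at several sizes, including 100–200 mm³, in both hosts. If only shams benefit at some size, that is my assay.

If small tumors respond in both hosts and large ones in neither, I'll add chemoradiotherapy, which probably releases antigen and makes T-cell expansion limiting. I'll randomize mice with thigh tumors of 100–150 mm³ and give every arm 12 Gy locally plus intraperitoneal cisplatin at 4 mg/kg on day 0. Antibody follows at 10 mg/kg intraperitoneally on days 2, 5 and 8.

I'm looking for benefit confined to shams, tested as host × treatment × time on log volume in a mixed model. Support for this regimen is thin, so it needs its own pilot. Any rescue would apply to blockade after chemoradiotherapy.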